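Expansion microscopy reveals fine structure by swelling tissue in a gel after protease digestion. Restaining the digested tissue with antibodies seems pointless, but can brighten it considerably, possibly because binding sites or antibody fragments remain. In general, recognising a molecule need not require that it be intact.

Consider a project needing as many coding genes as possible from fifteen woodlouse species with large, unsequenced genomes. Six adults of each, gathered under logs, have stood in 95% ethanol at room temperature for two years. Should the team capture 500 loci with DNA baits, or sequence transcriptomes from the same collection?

The safer-looking option presumes that damage has abolished a signal, a presumption that overlooks readable debris. Storage here answers to digestion, and overlapping transcript fragments to the remaining binding sites. Choosing capture could therefore forfeit thousands of genes.

Try transcriptomes first. Spiders stored for years in this way can yield about 90% of BUSCO reference genes and thousands of shared orthologs, probably because dehydration protects RNA. Woodlice are unproven and need a pilot. Retain vouchers, blot a few animals, and grind them whole over liquid nitrogen. Extract with 900 µl TRIzol and 8 µl glycogen, then amplify and sequence cDNA. Adopt this route if recovery is comparable, and use capture where it repeatedly fails.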